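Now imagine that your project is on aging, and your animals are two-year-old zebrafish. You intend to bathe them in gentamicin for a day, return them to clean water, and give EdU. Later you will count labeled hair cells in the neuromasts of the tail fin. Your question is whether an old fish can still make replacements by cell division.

Try two labeling windows first, one during the drug and one from washout, each with untreated controls and an equal chase. In larvae, labeling only after day-long gentamicin can miss the extra labeled hair cells even though hair cells return. We don't know whether adults behave that way, so check before blaming age for a flat count. Keep whichever window shows an increase, or cover both if both do. If you can afford just one, start with EdU during exposure, say so in your report, and judge regrowth from total hair cells at washout and after recovery.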